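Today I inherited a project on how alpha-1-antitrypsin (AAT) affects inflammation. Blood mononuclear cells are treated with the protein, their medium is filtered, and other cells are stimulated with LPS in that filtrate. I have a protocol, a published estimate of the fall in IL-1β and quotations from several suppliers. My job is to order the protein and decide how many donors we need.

The natural first move is to buy the cheapest pure AAT, match the dose and power for a slightly smaller effect. That could leave me chasing zero. Filtrate activity goes with free Cys232, so reductively purified Zemaira may lower IL-1β by roughly a quarter to a half or so, while thiol-poor Prolastin probably won't. Choosing from ATP papers would point me backwards, since oxidized AAT works there.

I'll ask suppliers about reducing steps, then measure each buffer-exchanged lot by thiol fluorimetry. I need blank-corrected moles of thiol per mole of protein, compared with a known active lot.

Next comes my pilot. Cells get 4 mg/ml AAT for 30 serum-free minutes, followed by 3 kDa filtration and an immediate thiol reading. Fresh cells get filtrate and 1 µg/ml LPS for six hours. I'll compare secreted IL-1β within donors, including filtrates from untreated cells, oxidized-AAT treatment and AAT without cells.

Few donors underpin this pattern, so enrollment will rest on my own pilot with the lot we will actually use.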